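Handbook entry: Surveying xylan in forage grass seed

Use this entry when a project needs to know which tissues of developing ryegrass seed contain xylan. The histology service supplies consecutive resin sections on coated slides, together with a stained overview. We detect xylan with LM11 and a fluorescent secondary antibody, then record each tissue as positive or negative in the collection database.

1. Swell walls with 2 M urea for 30 minutes to improve access, then rinse.
2. Pilot 0.1 M NaOH for 30–60 minutes at room temperature, choosing the gentlest conditions giving maximal labeling. Alkali removes acetyl groups, which probably hide xylan.
3. Run arabinofuranosidase and buffer comparisons alongside. The enzyme leaves xylan beneath oat aleurone hidden, but ryegrass may differ.
4. Wash until neutral to protect the antibody, then label and photograph at matched settings.
5. Score the alkali slides, because negatives on the others may only reflect inaccessible xylan.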